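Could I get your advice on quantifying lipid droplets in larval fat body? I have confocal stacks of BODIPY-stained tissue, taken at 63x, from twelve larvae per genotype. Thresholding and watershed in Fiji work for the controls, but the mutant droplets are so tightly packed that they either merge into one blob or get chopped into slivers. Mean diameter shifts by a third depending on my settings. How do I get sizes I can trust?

I'd switch to Cellpose, which uses learned shape cues and usually separates touching droplets much better than watershed.

1. Start with the pretrained generalist model on a few slices, giving it a typical droplet diameter. If it struggles, correct five to ten crops covering both genotypes and fine-tune one model for everything.
2. Segment in 3D if your z-steps are about 0.5 µm or finer, supplying the voxel anisotropy. Otherwise, stitch the 2D masks across slices. Calculate diameter from each droplet's largest cross-section, since lipid distorts the z-axis, and exclude droplets cut by the stack edges.
3. Validate against about 100 droplets per genotype, outlined blind in fresh crops. Aim for agreement within about 10%, and check that changing settings shifts the result much less than genotype does.
4. Treat each larva as one replicate. Report median and volume-weighted diameter, because a few giant droplets can hold most of the lipid.

To stay in Fiji, try MorphoLibJ's Distance Transform Watershed, raising the dynamic setting until the slivers disappear. Manually measuring 50 to 100 droplets per larva in randomly placed counting frames is a sound fallback.

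Check the raw slices first, though. If you can't see boundaries by eye, reimage near the coverslip without saturation, using a spacer so the droplets aren't squashed together.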